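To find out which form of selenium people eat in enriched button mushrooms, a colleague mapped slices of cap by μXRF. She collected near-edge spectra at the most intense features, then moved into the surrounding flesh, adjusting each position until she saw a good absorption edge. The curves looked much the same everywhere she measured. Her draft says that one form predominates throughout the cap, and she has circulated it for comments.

The claim needs a bulk spectrum behind it. Hunting for a good edge favors flesh with elevated selenium, so both groups of points may represent high loading. They could agree perfectly even if another form dominated the faint remainder, and with it the whole cap. She should measure matched, intact slices with a broad beam, then fit that spectrum and the hotspot spectra on one energy scale with one reference set. Any statement about the cap should follow the bulk result. For now, the draft can describe only the measured positions and how enriched they were.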